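Dear student,

A hurried crystallographer may read awkward X-ray data as a disordered trifluoromethyl group when that group is no longer there. During weeks in wet solvent it can occasionally become a carboxylic acid, so the model disguises a new compound.

Likewise, a biochemist may decide that a truncated protein has lost its binding region, when it has really decayed during hours in cold lysate, possibly through the protein-destroying proteasome. Although the chemistry differs, both samples went on changing after preparation.

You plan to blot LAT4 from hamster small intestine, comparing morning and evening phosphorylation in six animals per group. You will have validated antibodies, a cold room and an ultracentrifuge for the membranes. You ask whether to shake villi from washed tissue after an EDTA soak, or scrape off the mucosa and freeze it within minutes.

Consider what each method leaves in contact with your protein. Scraping probably surrounds it with digestive proteases, making it as vulnerable as that truncation in lysate. Bands would fade, and you could overlook a real rhythm. Those two examples argue for shorter waits, but here cleaning first probably matters more.

Mouse LAT4 can be unblottable after scraping, yet survives the longer villus procedure with daily phosphorylation changes detectable. I'd choose villi, after checking both methods for full-length protein in a hamster pilot. Remove mucus, wash three times in calcium- and magnesium-free PBS, rotate in 2 mM EDTA for 30 minutes, and invert in fresh buffer, working at 0–4°C with protease and phosphatase inhibitors.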